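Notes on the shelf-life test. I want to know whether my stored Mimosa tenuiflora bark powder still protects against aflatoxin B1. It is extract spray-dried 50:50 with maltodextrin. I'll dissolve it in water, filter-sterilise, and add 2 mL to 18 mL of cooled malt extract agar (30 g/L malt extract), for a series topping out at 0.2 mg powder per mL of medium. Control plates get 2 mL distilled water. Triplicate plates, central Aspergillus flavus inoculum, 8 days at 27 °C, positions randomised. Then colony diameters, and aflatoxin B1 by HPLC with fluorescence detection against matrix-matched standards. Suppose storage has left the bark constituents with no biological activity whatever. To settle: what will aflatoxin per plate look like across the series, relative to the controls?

Let's take away the bark's activity and see what still distinguishes a treated plate from a control. Both get 2 mL of liquid in 18 mL of agar, so the medium is diluted equally. What remains is the powder as possible food.

The maltodextrin deserves a look, because Aspergillus flavus digests it and aflatoxin production responds to available sugar. At the top dose we have 0.2 mg/mL of powder, half of it carrier, so a 20 mL plate receives 2 mg of maltodextrin. The same plate holds roughly 540 to 600 mg of malt extract, mostly maltose, glucose and dextrins already. We are adding roughly 0.4% more of much the same carbohydrate, or under 1% even if all the bark material were food too. To shift toxin noticeably, we would expect to need a change of tens of percent, so the carrier is far too dilute to mimic or mask protection.

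Could inactive bark compounds still distort the measurement? We have at most 2 mg per plate, and extraction and chromatography should separate most of it from aflatoxin B1. With matrix-matched standards as well, appreciable loss of signal is unlikely.

So we should see a flat series, with aflatoxin per plate at about 100% of the water controls at every dose, within ordinary plate scatter, and similar colony diameters. The water control is adequate here. A clear, dose-dependent fall in toxin would point to surviving bark activity.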